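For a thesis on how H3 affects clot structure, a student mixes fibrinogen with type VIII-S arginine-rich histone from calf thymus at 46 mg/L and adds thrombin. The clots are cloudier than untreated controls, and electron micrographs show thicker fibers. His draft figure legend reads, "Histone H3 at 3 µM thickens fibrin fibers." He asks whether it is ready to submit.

1. What does "type VIII-S" imply about his reagent?

It is probably mostly H4 and H2 variants, with little H3, although evidence across lots is lacking.

2. How should the legend change?

It should say "mixed core histones, 46 mg/L" and name the lot. Any claim about H3 requires new clots made with recombinant or individually purified H3.

3. Can the thicker fibers confirm the powder's identity?

No, because this fraction can also thin fibers, and its turbidity effects vary. He should analyze the lot by LC-MS/MS and cross-check by gel or immunoblot against purified standards.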